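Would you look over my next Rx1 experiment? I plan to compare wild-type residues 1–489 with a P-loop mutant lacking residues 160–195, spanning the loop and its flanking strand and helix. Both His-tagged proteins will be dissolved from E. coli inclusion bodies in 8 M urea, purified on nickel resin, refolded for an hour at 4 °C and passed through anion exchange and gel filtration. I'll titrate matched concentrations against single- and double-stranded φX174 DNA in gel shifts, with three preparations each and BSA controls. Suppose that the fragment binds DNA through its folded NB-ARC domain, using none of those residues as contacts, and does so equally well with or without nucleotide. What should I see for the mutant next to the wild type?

Let's draw what the binding needs. We are told that it requires a folded NB-ARC domain, but neither nucleotide nor contacts from residues 160–195. Losing nucleotide binding alone should therefore cost nothing, and it is tempting to sketch two overlapping titrations.

Now let's mark the deletion on the fold. The strand before the P-loop lies within the central parallel sheet of the nucleotide-binding subdomain, and the helix after it packs against that sheet. Removing these 36 residues takes out part of the hydrophobic core and forces the remaining ends into a new connection. We then ask that chain to refold from 8 M urea in an hour. To preserve binding, it would have to rebuild the DNA-binding surface without a central strand, which is unlikely. The contact residues would all be present, but they would no longer be held in position.

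Would our purification warn us? We might see poor recovery or material in the void volume, but a soluble misfolded protein can pass through all three columns. Matching concentrations does not match the amount of folded protein, and BSA says nothing about the mutant's structure. Misfolded material could also stick to long φX174 DNA, although smearing or label in the wells would not demonstrate normal binding.

So we should expect the wild type to shift both DNA forms progressively, and the mutant to give a much weaker shift or none, possibly with low yield and aggregation. That would look like a requirement for the P-loop or nucleotide when the cause is a broken fold. To test nucleotide dependence, we should substitute the Walker A lysine, confirm loss of nucleotide binding, and compare folding by circular dichroism, thermal melting or limited proteolysis. Under your assumptions, a properly folded point mutant should shift DNA like the wild type.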